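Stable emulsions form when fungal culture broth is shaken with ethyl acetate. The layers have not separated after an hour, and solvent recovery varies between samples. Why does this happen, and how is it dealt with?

The broth contains natural surfactants, including hydrophobins, other proteins and lipids, which coat the droplets made by shaking. Mycelial fragments stabilize them further, and polysaccharides slow their merging. Each culture makes different amounts, so each traps a different volume of solvent.

The most reliable fix is centrifugation at about 3,000 g for 10 minutes in balanced, capped polypropylene or centrifuge-rated glass tubes. If a rag layer remains, dissolve sodium chloride in the broth to 10 to 20 percent and spin again, which also reduces the ethyl acetate lost to the water. Without a centrifuge, filter the emulsion through Celite and rinse with fresh solvent, or freeze it in a spark-free freezer and thaw it.

Next time, remove the mycelium first and extract it separately if needed. Salt the clarified broth and extract three times with an equal volume of solvent, using gentle inversion and venting often. If clear broth still emulsifies, bypass the partition by stirring it with HP20 or XAD-16 resin at 20 to 50 g per litre for a few hours, washing with water and eluting with methanol.

For quantitative work, treat every sample identically, add an internal standard before extraction, and dry and redissolve the pooled extracts in a fixed volume. Dry ethyl acetate extracts over sodium sulfate before evaporating so that salt does not carry through.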